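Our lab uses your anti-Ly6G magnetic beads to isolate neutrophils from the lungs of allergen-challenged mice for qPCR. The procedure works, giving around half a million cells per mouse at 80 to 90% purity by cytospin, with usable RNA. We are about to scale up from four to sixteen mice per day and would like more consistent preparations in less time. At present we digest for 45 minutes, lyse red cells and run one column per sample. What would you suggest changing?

The biggest gain should come from running columns in parallel and processing the mice as two staggered batches of eight. Your yield and purity are reasonable, so I'd keep the bead ratio specified on the datasheet and concentrate on cutting waiting time. Use a multi-position magnet, keep one column per mouse, and balance treatment groups across batches. Ideally, one person harvests while another processes.

Next, try a 25 to 30 minute digest at 37°C with your current enzymes, including DNase I at about 50 to 100 µg/mL. Neutrophils are released fairly readily, and less time warm means less change in their transcripts. Standardise the mincing or use a mechanical dissociator, hold lungs on ice so each batch starts together, and stop with cold PBS containing 0.5% BSA and 2 mM EDTA.

You can probably drop red cell lysis if you perfuse through the right ventricle with 5 to 10 mL of cold PBS, since most remaining red cells pass through the column. Perfusion also removes some intravascular neutrophils, so if that is new, apply it to the whole study.

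For consistency, block Fc receptors, label at fridge temperature for a fixed time, and filter through 30 to 40 µm mesh just before loading. Count the cells first, because inflamed lungs can overload columns. Lyse each eluate promptly in RLT with reducing agent or TRIzol, freeze at minus 80, and extract RNA another day.

Before scaling up, split the minced lungs from three or four mice between the old and new methods, comparing yield, purity and a few target Cq values. Keep a cytospin from every preparation, as macrophages and eosinophils carry more RNA than neutrophils and can skew qPCR even at 10%.

If purity still varies, a second column usually helps, at some cost in yield. Check your cytospins first, though, because eosinophils in allergic lungs can express Ly6G and may bind the beads and be retained again. If they are the main contaminant, try removing them with anti-Siglec-F beads before Ly6G selection, checking recovery since some lung neutrophils carry Siglec-F too. If sixteen mice becomes routine, an automated separator is worth pricing.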